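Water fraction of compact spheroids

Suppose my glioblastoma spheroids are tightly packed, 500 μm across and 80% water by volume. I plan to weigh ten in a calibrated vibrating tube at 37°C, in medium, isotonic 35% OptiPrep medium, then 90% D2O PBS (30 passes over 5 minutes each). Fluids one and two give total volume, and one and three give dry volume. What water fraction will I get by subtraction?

The subtraction depends on OptiPrep staying outside the spheroid while heavy water replaces the water inside. A 500 μm sphere holds about 65 nl, so a density step near 0.1 g/ml changes its buoyant mass by roughly 6.5 μg in OptiPrep and 1.3 μg in heavy water.

The first concern is whether heavy water reaches the core in time, since unexchanged water would count as dry matter. Water crosses cell membranes quickly, and a rough effective diffusion coefficient of 0.5 to 1 × 10⁻⁵ cm²/s gives a time constant, R²/π²D, of about 6 to 13 seconds. Exchange is therefore essentially complete within the first minute. Including the earliest passes could lower the result by a point or two, but a large error would require exchange lasting minutes.

A second concern is that iodixanol can enter the gaps between cells, removing that water from the measured total volume. Tight packing limits the effect. Even if an accessible space of 5 to 10% filled completely, the result would fall only to 78 or 79%. Pulling it down to 70% would require a third of the spheroid to be open space. Because the solution is isotonic, osmotic shrinkage should add little error.

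Finally, labile hydrogens in proteins and other molecules exchange for deuterium, adding roughly 1% to the dry mass. This makes the dry volume appear smaller and could raise the water fraction by two or three points. It is a modest bias that opposes the other two.

The subtraction should give about 80% water, within a few percentage points, corresponding to roughly 65 nl total volume, 13 nl dry volume and 52 nl water per spheroid. Any early heavy-water passes that are still drifting should be dropped so that the calculation uses the plateau.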